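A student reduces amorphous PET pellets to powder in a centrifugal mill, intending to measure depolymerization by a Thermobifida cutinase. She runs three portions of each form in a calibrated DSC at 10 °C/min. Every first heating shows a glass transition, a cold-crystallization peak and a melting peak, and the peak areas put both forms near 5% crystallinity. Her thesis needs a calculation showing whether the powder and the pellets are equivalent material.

Each feature of the trace counts a different population of chains. Melting counts all crystals, including those formed during heating. Removing the latter gives the initial crystallinity:

Xc = (ΔHm − |ΔHcc|)/(140 J/g)

This leaves the other 95% undescribed. Within it, grinding can change easily hydrolyzed mobile amorphous material into more resistant rigid amorphous material, without affecting Xc.

The glass transition separates them, because only the mobile portion gains heat capacity there. Heat flow per gram equals specific heat capacity times heating rate. Hence ΔCp is the offset in W/g between peak-free baselines, extrapolated to the transition midpoint, divided by 0.167 K/s. Entirely mobile PET gives 0.405 J/(g·K), so proportion and mass balance yield:

Mobile fraction = ΔCp/0.405

Rigid fraction = 1 − Xc − mobile fraction

Equivalence requires all three fractions to agree with the pellets. A step that has shrunk beyond uncertainty at constant Xc disqualifies the powder, with each 0.02 J/(g·K) representing about five percentage points. Because these are whole-particle averages, agreement cannot exclude an altered surface.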